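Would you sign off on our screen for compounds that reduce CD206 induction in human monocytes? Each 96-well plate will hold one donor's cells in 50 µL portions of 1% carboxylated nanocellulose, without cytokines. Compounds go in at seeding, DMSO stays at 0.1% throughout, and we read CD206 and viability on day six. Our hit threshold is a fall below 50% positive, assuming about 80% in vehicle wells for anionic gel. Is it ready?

One assumption needs checking first. Your baseline is assigned to a type of material, while your wells will contain one particular chemistry. Materials grouped under a physical label can differ widely in what they make cells do, and a threshold borrowed from one may be meaningless for another.

The baseline you quote is that of phosphorylated cellulose. With carboxylated fibrils, expect vehicle wells near 40%, which is already below your threshold. Inactive compounds would score as hits. Resetting the threshold against vehicle would cure that, but leave you little room above the roughly 20% found without induction.

So I would change the gel before running it. Induction depends strongly on the identity of the anionic group, with phosphate giving about twice the positive fraction of carboxylate and three times that of sulfate at similar stiffness. Why is unresolved. Use phosphorylated fibrils at 0.5%, and make up each batch from 3.8 mL of autoclaved gel, 0.2 mL of 10× PBS and finally 0.2 mL of concentrated cells, which hardly thins it. Put the compounds in the overlay. Then run a vehicle plate with unstimulated and M-CSF/IL-4 controls to see whether your supply approaches 80%, and set the threshold from each donor's measured baseline.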